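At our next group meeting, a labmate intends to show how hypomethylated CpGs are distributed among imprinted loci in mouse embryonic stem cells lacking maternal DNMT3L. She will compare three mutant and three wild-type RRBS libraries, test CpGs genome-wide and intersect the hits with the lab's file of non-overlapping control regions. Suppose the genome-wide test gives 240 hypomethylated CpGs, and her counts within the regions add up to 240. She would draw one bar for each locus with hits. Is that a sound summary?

Yes. The intersection is an accurate summary of her hit list.

Strict overlap misleads when hypomethylated CpGs lie between or just outside the annotated intervals. That happens at Zac1 and Grb10 with WAMIDEX coordinates in RRBS of male mouse embryonic stem cells lacking maternal DNMT3L, where about half to nearly all of a locus's hits are dropped. The resulting bar is then too short because significant CpGs were left unassigned.

Here the two totals are equal. She tests the genome before applying the region file, so any significant loss in a gap or flank would be among the original 240. The regions do not overlap, so no CpG is counted twice. With 240 assigned, the number left outside is zero. Neither a boundary that cuts an imprint short nor coverage that favours a gap has cost her a hit, and wider intervals would have no further hits to collect.

She can follow the routine workflow:

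1. Retain CpGs with at least 20 reads in each of the six libraries.
2. Compare the genotypes at each retained CpG, calling a loss when methylation is at least 25 percentage points lower in the mutants and q ≤ 0.01.
3. Intersect those CpGs with the lab's region file as it stands.
4. Sum the hits for each locus, combining the counts where a locus has several entries.
5. Plot the sums, labelling the axis as the number of hypomethylated CpGs and giving the thresholds in the legend.

The chart will answer the question she is asking, which is where the detected losses fall. She should keep the existing coordinates and present it as planned, stating that all 240 hypomethylated CpGs lie within the annotated control regions.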